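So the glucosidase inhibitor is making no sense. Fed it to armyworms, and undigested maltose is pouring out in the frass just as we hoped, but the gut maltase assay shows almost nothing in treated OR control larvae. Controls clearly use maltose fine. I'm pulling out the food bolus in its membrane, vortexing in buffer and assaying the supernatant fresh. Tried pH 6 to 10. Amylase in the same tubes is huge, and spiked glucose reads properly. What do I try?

You are most likely throwing the maltase away with the midgut wall. In caterpillars, amylase works inside the peritrophic membrane, while final digestion of maltose happens mainly at the epithelial surface and in the fluid outside that membrane. A bolus extract would therefore give exactly what you see, and your pH series and glucose spike already argue against the obvious assay faults.

1. Dissect five to ten actively feeding control larvae in cold saline, keeping the midgut wall and bolus separately. Rinse the wall only briefly.
2. Homogenise the tissue thoroughly on ice, starting at about 200 µL of buffer per midgut. Keep some whole homogenate, since membrane-bound enzyme can be lost in the pellet.
3. Spin the rest at about 20,000 g for 30 minutes at 4°C. Assay whole homogenate, supernatant, resuspended pellet and your usual bolus extract side by side, expressing each per larva.
4. Start with 20 to 30 mM maltose at pH 6 to 7 and 30°C, sampling at 0, 15, 30 and 60 minutes. Use phosphate or MES, because Tris inhibits many glucosidases. Stop by heating, clarify, then measure glucose against boiled-enzyme and no-maltose blanks.

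If the wall is active, use whole homogenate routinely. For a clearer preparation, try extracting with 0.5 to 1% Triton X-100, checking recovery. If every fraction is blank, test the full assay with a commercial maltase, and try your homogenate on p-nitrophenyl alpha-glucoside as an independent readout.

Once controls work, be careful interpreting the treated larvae. A reversible inhibitor can wash off or be diluted during preparation, and larvae may compensate by making more enzyme, so their activity could look normal or even high despite strong inhibition in the gut. Add a dilution series of inhibitor directly to control homogenate to get an IC50. That, together with the maltose in the frass, would be good evidence that it is hitting the intended target.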